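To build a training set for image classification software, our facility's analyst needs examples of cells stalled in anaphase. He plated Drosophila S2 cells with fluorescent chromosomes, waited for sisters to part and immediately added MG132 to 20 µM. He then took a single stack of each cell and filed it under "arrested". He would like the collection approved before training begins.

These stacks probably show ordinary anaphases and should be replaced. His timing would serve for human U2OS or RPE1 cells, but S2 cells leave mitosis before MG132 takes effect. He should store many metaphase positions, image them once, add the drug and revisit them every five minutes for at least two hours. The cells to keep are those that begin anaphase roughly 30–60 minutes after addition. Since that range is provisional, he should label a cell as arrested only when its movie shows separated, condensed chromatids persisting well after untreated cells exit.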